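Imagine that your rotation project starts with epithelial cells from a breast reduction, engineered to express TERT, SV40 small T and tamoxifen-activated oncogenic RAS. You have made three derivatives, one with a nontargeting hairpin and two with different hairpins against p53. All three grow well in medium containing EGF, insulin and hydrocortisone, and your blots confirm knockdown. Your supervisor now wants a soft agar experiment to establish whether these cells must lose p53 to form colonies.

Your most important decision is to withhold EGF, insulin and hydrocortisone for the first three days in agar. If you use growth medium throughout, the nontargeting cells can make so many colonies that knockdown seems irrelevant. A short deprivation suppresses those controls, possibly by creating a stress that engages p53.

Begin by expanding the cells in complete medium without inducer. Wash them in supplement-free medium to limit carryover. On day 0, plate them in 0.35% agar over a 0.6% base. Both layers and the overlay get inducer, and none gets the three supplements. Keep it that way through days 1 and 2.

On day 3, feed with inducer and all three supplements at their usual concentrations. Remember that agar dilutes the feed. The final concentration is roughly feed concentration times feed volume divided by total well volume, so match volumes across wells. Give complete medium and fresh inducer every two to three days, and count at about three weeks.

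In your pilot, put every line under both continuous and delayed supplementation, and include uninduced wells. Choose the schedule giving few control colonies and many knockdown colonies. In adherent cultures, confirm that RAS is induced without supplements and compare survival after withdrawal. If controls stay high, look for serum or pituitary extract and withdraw for longer. If every line fails, check viability and withdraw for less time. You can skip withdrawal if complete medium already separates the lines, and it is unlikely to help controls with defective p53 signaling.

The evidence comes from one mammary system. We do not know which supplement matters or whether three days is best, and doxycycline induction might need different timing. The agar percentages, feeding intervals and endpoint are simply conventional.

Finally, call your result p53-dependent colony formation after transient supplement deprivation, because you may be measuring stress tolerance along with anchorage independence.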